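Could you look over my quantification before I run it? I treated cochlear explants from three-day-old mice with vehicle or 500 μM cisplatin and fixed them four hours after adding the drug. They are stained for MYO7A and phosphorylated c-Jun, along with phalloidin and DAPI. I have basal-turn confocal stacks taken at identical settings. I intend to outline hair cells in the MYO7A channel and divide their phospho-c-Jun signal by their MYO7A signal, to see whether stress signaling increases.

Your plan suits this experiment. MYO7A becomes a poor reference after about a day in high-dose cisplatin, when it can almost vanish from intact hair cells, probably because protein synthesis is inhibited. Outlines then miss cells, and ratios rise because the denominator shrinks. You fixed at four hours, however, when MYO7A is still unchanged even at doses above yours, so go ahead as intended.

1. Outline hair cells in matched basal regions, using one MYO7A threshold for both groups.
2. Check in side views that the outlines include hair cell nuclei and exclude the supporting cells below.
3. Subtract background from each channel. As with any reference signal, confirm that the MYO7A values are similar between groups.
4. Divide phospho-c-Jun by MYO7A for each cell, keeping inner and outer hair cells separate.
5. Average the ratios within each explant, and compare treatments with the animal as the unit of replication.

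You can read a higher ratio as more phospho-c-Jun staining in hair cells. The stacks you already have are all you need.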